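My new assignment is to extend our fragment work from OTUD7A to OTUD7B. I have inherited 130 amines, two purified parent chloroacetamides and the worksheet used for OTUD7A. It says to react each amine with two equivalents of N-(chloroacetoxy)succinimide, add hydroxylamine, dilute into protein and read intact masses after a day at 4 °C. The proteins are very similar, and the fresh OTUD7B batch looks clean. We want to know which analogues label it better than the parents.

Copying the worksheet is tempting, but the hydroxylamine line could cost me the whole plate. Nothing removes it before the protein goes in, and OTUD7B can lose its MS signal under a quench that OTUD7A withstands. Their similarity gives me no assurance. Destabilisation is only a proposed explanation, and my construct may behave differently, so I need a direct check.

I'll start with four samples of OTUD7B, held for the same day at 4 °C. One gets DMSO, one gets hydroxylamine, and two get a mock reaction lacking amine, either quenched or left alone. Absolute intensity is what I must watch, since a tiny peak can still have the right mass.

If hydroxylamine shrinks the peak, I'll skip the quench. That leaves active ester around, so the unquenched mock must show mainly native protein, with few 76 Da additions. Failing that, I'll cut the ester or purify.

The real plate will carry reagent-only wells too. I'll keep analogues that beat the parents at equal concentration with one expected adduct, discard repeat labellers, and believe a hit once it works purified.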